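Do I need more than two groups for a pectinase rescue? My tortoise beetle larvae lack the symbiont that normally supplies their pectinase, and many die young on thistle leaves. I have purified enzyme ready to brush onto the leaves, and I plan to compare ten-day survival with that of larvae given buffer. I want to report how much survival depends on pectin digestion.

Best answer: That comparison could overstate what digestion contributes. Your larvae struggle to reach protein inside leaf cells, so even a trace on the surface, including boiled enzyme, can keep some alive. Add boiled enzyme, confirmed inactive, and serum albumin, each at the active enzyme's mass. Active versus boiled estimates catalysis, while albumin versus buffer estimates the protein benefit. Plan for both controls to land midway, which takes roughly four times as many larvae per group, or more. Evidence for this effect comes from one species, so pilot the controls in yours.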